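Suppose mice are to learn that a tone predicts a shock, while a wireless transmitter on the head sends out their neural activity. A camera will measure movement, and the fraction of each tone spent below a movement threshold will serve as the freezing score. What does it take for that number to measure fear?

The transmitter rides on the animal being scored. A threshold detects stillness, so its total is freezing plus rest, and separating them requires a visible difference. With the W2100, even adult male C57BL/6N mice prop the device on floor or wall, nose down or head tilted, and that difference disappears.

Unconditioned mice have no learned fear, so filming a few with and without the transmitter isolates its contribution. If it adds propping or stillness, lightening or supporting it may help, which refilming will show. If ambiguity remains, measure freezing in a separate cohort without it.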